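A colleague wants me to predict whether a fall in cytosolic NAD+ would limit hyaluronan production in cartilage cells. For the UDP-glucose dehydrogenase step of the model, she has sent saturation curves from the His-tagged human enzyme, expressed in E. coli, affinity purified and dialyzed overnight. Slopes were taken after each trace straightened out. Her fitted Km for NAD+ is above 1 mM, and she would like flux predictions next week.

A millimolar NAD+ Km, from traces that needed time to straighten, points to UDP-4-keto-xylose carried over from the bacteria. Dialysis leaves this inhibitor in place. Clean enzyme should have a Km nearer 0.1 mM, so her number would make my model far too sensitive to NAD+. Refitting cannot repair that.

I will ask her to repurify, rinsing the protein on the affinity column with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2. She should elute and dialyze only after the 260 nm peak has cleared.

I also want evidence of removal. She should take spectra of the imidazole-free protein, near 7 mg/mL, and of its supernatant after one minute of boiling, cooling and centrifugation. Using 1 cm values, supernatant A262/9,820 gives nucleotide molarity, and the A280 lost divided by 50,600 gives subunit molarity. The ratio should be almost zero, and the traces should start straight.

Her repeated curves will supply my parameters. I will represent cellular UDP-xylose inhibition as a separate term and hold the predictions until then.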